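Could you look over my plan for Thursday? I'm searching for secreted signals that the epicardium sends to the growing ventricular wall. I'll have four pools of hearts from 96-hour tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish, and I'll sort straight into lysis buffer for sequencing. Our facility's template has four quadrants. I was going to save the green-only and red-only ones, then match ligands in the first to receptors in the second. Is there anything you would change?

Your green events come from both the ventricle and the outflow tract, and some ventricular ones also glow weakly red. Your template would discard those, probably skewing your ligand list toward the outflow tract. How much is unknown, so check before Thursday. Image intact 96-hour hearts, using individual confocal slices sensitive to faint mCherry, and tally double-positive cells by region. If they are epicardial, collect live green singlets including the dim red ones. Keep red-only cells as myocardium, and confirm that sarcomeric transcripts are comparatively low in your epicardial pools.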